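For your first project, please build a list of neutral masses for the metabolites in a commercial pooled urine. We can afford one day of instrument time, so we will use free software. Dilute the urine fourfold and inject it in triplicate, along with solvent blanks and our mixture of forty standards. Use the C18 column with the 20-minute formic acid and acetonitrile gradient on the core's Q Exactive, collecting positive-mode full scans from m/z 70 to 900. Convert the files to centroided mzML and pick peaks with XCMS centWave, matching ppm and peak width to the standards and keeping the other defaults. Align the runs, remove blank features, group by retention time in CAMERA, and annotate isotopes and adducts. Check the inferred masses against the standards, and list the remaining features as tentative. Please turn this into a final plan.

My list will only be useful if each mass belongs to a molecule that was in the urine, and electrospray produces several ions per molecule. CAMERA should collapse many isotopes and adducts, but fragments formed in the source are harder. Hippurate can yield an ion at m/z 105, and a glucuronide can lose its sugar and resemble the free metabolite. Such ions would repeat in all three injections, be absent from blanks and have excellent mass accuracy. I think they are the likeliest source of convincing false entries, and recovering forty correct standard masses would not reveal them unless I also looked at the extras.

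Grouping by retention time adds a related risk. Many polar urine metabolites barely stick to C18, so unrelated ions will elute together and could be paired as adducts by coincidence. Correlating intensities across injections would help little, because replicates of one pool hardly vary. Peak shapes within a run should be more informative, though probably not at the solvent front.

The default centWave intensity thresholds are permissive for an Orbitrap, but random noise should mostly fail to align across replicates, and I can reprocess without instrument time. Drift should be small over so few runs. Positive mode will miss some acids, which limits coverage without invalidating what I find.

I will keep the acquisition as written and make two changes to the processing. After retention-time grouping, I will run CAMERA's groupCorr using within-sample peak shapes, and only then annotate adducts. I will also put the standard mixture through the whole pipeline, trace its surplus masses to their parent standards where possible, and use those mass differences, along with losses of water, ammonia and glucuronic acid residues, to flag possible fragments within each urine group. The final table will separate standard matches, adduct-supported masses, suspected fragments and unassigned ions, with the last left as tentative m/z values because I do not know which ion form they represent.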